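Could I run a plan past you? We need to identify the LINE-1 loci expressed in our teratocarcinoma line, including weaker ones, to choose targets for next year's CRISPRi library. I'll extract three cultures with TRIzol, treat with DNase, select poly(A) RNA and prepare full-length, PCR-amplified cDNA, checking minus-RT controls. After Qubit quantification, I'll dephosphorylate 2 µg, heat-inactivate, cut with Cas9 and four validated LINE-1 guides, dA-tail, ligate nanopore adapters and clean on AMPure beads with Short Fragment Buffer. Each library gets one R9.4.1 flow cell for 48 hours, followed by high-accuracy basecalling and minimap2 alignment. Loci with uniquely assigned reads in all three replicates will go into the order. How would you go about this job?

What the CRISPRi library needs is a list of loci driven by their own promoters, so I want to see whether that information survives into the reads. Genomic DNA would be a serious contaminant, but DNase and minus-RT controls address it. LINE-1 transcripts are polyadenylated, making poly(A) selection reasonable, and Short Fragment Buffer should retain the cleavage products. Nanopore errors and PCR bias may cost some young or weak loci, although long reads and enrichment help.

Any judgement about promoters needs enough reads, though, and that rests on an untested assumption that dephosphorylated cDNA is inert. Phosphatase removes 5′ phosphates but leaves 3′ hydroxyls, and 2 µg of short cDNA has several picomoles of them. After dA-tailing, they could join the adapter's phosphorylated strand while the motor-bearing strand stays unattached. Such adapters would survive the beads without being able to deliver an insert.

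Chemistry alone does not tell me whether this harms a run. The answer comes from limited experimental evidence on amplified cDNA, where adapter tends to occupy half or more of the available R9.4.1 pores and output collapses, although the mechanism is not proven. Weak loci could then fail the three-replicate rule through poor sampling alone.

I would first cap the cDNA with terminal transferase and 0.1 mM ddGTP for two hours at 37 °C, inactivate and purify, then dephosphorylate and cut as planned. I would also watch the first half hour of pore states, where persistent adapter would suggest incomplete blocking.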